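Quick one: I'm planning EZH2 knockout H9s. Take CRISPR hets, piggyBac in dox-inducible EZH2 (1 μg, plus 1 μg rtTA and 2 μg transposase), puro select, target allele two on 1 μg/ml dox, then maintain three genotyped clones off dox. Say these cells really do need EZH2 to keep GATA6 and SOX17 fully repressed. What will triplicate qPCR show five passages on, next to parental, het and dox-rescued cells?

Let's follow a cell from the moment we remove dox. Residual inducer washes out over a few medium changes, transgene RNA and protein decay, and each division dilutes the H3K27me3 already on its chromatin. Five passages give us roughly three to four weeks, ample for that dilution even if growth slows. Meanwhile, the medium keeps supplying signals, including Activin/Nodal-type activity, that can drive endoderm genes once their repression weakens.

Could the cell still make enough EZH2 from a leaky transgene? PiggyBac can insert several copies, so a trace is plausible. To hide the phenotype, though, it would have to maintain repression through repeated replication, in all three clones. Uninduced expression is usually a small fraction of induced expression, so leak is more likely to soften the effect in a clone than erase it. An EZH2 and H3K27me3 blot at harvest would show where we stand.

Now we take the cell through passaging. If it has strongly activated GATA6 and SOX17, it may differentiate, reattach poorly or be left behind when we choose good colonies. Could we lose our signal that way? The remaining cells still lack EZH2, so they keep generating derepressed descendants. Our parental baseline is also very low, so even a modest expressing minority gives a large fold change. That same sensitivity means bulk RNA will combine derepression in stem cells with expression in cells that have begun differentiating.

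We should see GATA6 and SOX17 clearly raised in all three off-dox knockouts, as a rough estimate by several-fold to tens of fold, with the size varying between clones. Hets should sit near parental levels, as should rescued cells kept on dox. OCT4 and NANOG will probably be maintained or modestly reduced. If we want to know which cells supply the increase, we can co-stain OCT4 with GATA6 or SOX17.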